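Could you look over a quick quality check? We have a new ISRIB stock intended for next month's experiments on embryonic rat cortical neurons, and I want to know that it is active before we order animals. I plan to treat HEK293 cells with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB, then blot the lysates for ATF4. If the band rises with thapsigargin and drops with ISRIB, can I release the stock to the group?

Yes, that blot will answer your question. ATF4 can mislead when the treated cells are cultured embryonic rat cortical neurons, where these doses of thapsigargin and ISRIB leave its induction nearly intact even as protein synthesis partly recovers. Labs differ on that result, so measure both outputs when your neuron work starts.

Your stock test, however, uses HEK293 cells. ISRIB suppresses ATF4 in those cells at exactly these concentrations, and the stock's eventual use has no bearing on how they respond.

1. Run your three conditions in replicate wells, with the same amount of solvent in each.
2. Harvest them together, load equal protein, and probe for ATF4 and a loading control.
3. Confirm that thapsigargin raises ATF4 above vehicle, since you need induction in order to see inhibition.
4. Compare the normalized ATF4 signal in stressed cells with and without ISRIB.

You don't need a translation assay for this check. If ISRIB clearly lowers the induced band, aliquot the stock and release it.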